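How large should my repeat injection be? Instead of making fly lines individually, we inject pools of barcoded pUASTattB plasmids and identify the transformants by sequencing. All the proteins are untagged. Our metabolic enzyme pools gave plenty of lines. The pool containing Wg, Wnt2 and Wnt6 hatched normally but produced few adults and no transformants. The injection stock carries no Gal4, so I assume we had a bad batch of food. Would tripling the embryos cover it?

Reclone before reinjecting. Those Wnts can be lethal without Gal4, probably because the hsp70 promoter is slightly active, and pooling exposes every injected animal to them. Larger batches, weaker DNA solutions and 18°C rearing may still yield nothing. Move them, and anything you will compare with them, into an attB UAS vector with gypsy insulators on both sides of the cassette. Inject each separately at one landing site, beside a harmless control. Experience is mixed, and plain Wg constructs sometimes work, so compare larval and pupal survival to check yours.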